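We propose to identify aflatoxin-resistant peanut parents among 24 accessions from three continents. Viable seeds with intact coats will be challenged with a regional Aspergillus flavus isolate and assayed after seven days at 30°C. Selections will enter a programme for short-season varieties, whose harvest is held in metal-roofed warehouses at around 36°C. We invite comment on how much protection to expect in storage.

The accessions are diverse, but all are judged at a single temperature, six degrees below the one they must endure. When candidates differ in the conditions they tolerate, a uniform test partly measures how well each fits the test. Enzyme screens show this: adding glutathione accelerates some fungal glutathione transferases on a test ester and makes others undetectable, probably by competing for an overlapping site.

Here the incubator may flatter seeds whose defences work at 30°C and overlook those that hold up best in a warehouse. The projected protection could then be too high.

There is a specific precedent. Maize kernels that resist aflatoxin at 31°C can lose their whole advantage at 35°C, where the fungus remains productive, probably because host resistance weakens. That evidence is narrow, and for peanut it is only a suspicion. To settle it, retest the finalists with resistant and susceptible checks at 30°C and 36°C concurrently, using at least three replicates in each of two runs. Include killed seeds at both temperatures, since a rise in toxin confined to living seeds would point to failing resistance. Base the storage forecast on the hot run, and choose parents that stay low in both.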